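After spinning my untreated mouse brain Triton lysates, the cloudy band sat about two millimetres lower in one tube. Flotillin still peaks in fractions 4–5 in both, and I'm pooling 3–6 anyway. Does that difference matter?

No, that shouldn't matter. Flotillin peaks in the same fractions in both tubes, and pooling 3–6 leaves a fraction of margin on either side. Two millimetres is only about 0.3 mL in an SW41 tube, and small differences in layer volumes or mixing at the interface easily move a band that far. Go ahead and pool as planned. Next time, marking the interfaces on each tube before spinning will show whether an offset came from the layering.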